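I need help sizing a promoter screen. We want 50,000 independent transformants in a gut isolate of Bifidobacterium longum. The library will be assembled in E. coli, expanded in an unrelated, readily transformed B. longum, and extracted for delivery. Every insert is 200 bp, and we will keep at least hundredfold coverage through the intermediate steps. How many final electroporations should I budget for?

Losing diversity along the way is the obvious concern, but hundredfold coverage should deal with it.

Your budget depends more on the last handover, where DNA tagged by one strain enters another. Even close relatives can recognise different tags. A mismatched set can leave DNA unguarded, and probably makes it a target for enzymes that seek out tagged sequences.

The intermediate B. longum supplies those tags as methyl groups, and the gut isolate's restriction systems decide what survives. An estimate that assumes some protection could call for far too few cuvettes, leaving many promoters unsampled. Efficiency in the intermediate strain won't predict it.

Passage through another strain can actually give fewer transformants than unmethylated DNA, even within a species. Unless you verify that their methylation matches, or obtain a restriction-deficient donor made from the isolate, expand the library in dam⁻ dcm⁻ E. coli, keeping your coverage. Then run three pilot electroporations in the isolate, each with 1 µg and 100 µL of cells, alongside a no-DNA control. Divide colonies by the fraction plated to get transformants per cuvette, divide 50,000 by that yield, and budget for that many with some spare.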